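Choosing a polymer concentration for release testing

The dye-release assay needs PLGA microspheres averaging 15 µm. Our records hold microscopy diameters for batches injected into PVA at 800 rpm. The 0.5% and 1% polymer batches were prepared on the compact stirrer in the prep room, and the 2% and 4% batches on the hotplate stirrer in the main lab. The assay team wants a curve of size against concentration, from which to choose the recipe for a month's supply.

1. Label every record by stirrer before fitting a curve. Two models at equal rpm can differ in mean diameter by about a third. Here any such offset falls between 1% and 2%, where it would distort the slope and select the wrong recipe.

2. Choose the production stirrer, and fix the vessel, bar and needle. The curve must describe the equipment that will make the supply, and bar length and needle bore also affect size.

3. Establish a reference recipe there, using three independent batches and at least 200 measured particles. Repeat it after every hardware change to learn whether the curve still applies.

4. Make the missing concentrations on that stirrer. At least one concentration must be run on both instruments before their effects can be separated from the polymer's at all. Until then, give the assay team the sizes with a statement that both factors changed. Close replicates, an expected upward trend or a reassuring 1/rpm estimate cannot replace this step, because none measures delivered agitation.

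5. If production needs both stirrers, run every concentration on both. Fit log(mean diameter) = formulation + stirrer + interaction, with one value per batch, since particles from one bath are not independent preparations.

6. Confirm the concentration effect within each stirrer. If its magnitude differs, report each separately. Read the recipe from the curve for the stirrer that will be used, because a pooled curve could miss 15 µm on both.

7. Approach the target through speed and polymer concentration first. Faster stirring shrinks particles, while more polymer enlarges them. Then try several PVA levels and inspect shape, as scant surfactant can leave particles large and rough.

8. Do not convert old records with a borrowed factor. Evidence for stirrer bias is sparse and does not establish which type gives larger particles. Measure the offset at the production speed and viscosity.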